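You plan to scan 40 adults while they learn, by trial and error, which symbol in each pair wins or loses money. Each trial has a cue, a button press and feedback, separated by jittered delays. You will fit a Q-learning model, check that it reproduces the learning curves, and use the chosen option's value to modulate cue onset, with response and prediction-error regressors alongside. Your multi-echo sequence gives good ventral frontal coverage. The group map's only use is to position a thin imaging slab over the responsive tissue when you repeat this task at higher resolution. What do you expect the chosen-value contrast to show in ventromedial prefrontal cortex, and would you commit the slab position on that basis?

The task involves learning from both monetary gains and losses, so chosen value should span a useful range, rising for rewarded pairs and staying below zero for punished ones. Ventromedial prefrontal cortex generally responds more when the selected option is worth more. Forty adults should give reasonable power for that relationship at the group level.

Signal dropout near the sinuses would be my first concern, but the multi-echo sequence already provides good coverage there. Value and prediction error are mathematically related, yet they modulate different events separated by jitter, and both are in the model. Their responses should therefore be separable enough. The button press has its own regressor as well.

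A poor learning model could blur the result, but I will have checked it against the learning curves. Moderate errors in learning rate also tend to leave the value time course much the same. Values will flatten once people have learned, although early trials and the difference between gain and loss pairs should preserve variance, provided value is coded with its sign.

Interpretation is less secure than detection. Chosen value can track confidence, ease and faster responding, all of which may raise activity in this region. That would matter if I were claiming a pure value code. Here I only need to locate tissue that responds in this task, and the repeat uses the same task, so the same mixture should recur in the same place. Individual peaks will scatter, but a slab covers an extended territory and does not need to hit one voxel.

I expect a positive chosen-value effect in ventromedial prefrontal cortex, near the midline in front of and below the genu of the corpus callosum, probably extending into medial orbitofrontal cortex. I would proceed as planned and commit the slab to the centre of that cluster. My one precaution is to transfer the position onto each participant's own anatomy when prescribing it. I am confident about the sign and region, and less sure of the exact peak.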